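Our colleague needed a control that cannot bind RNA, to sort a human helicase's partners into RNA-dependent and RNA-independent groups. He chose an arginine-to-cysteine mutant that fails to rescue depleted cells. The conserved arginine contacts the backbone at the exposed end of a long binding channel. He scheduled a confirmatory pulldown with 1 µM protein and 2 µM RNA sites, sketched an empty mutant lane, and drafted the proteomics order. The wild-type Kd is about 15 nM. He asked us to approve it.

Hold the order, because this control probably still binds RNA. Neither conservation nor failed rescue shows that one edge contact holds the complex together when many others remain.

The sketch should show a band close to wild type. Using total protein P, total sites R and S = P + R + Kd, the share of protein captured before washing is [S − sqrt(S² − 4PR)]/(2P). Weakening Kd from 15 to 150 nM only moves that from about 99% to 88%. An empty lane would need a far larger defect or rapid loss during washes.

This matters for the partner list. The exposed arginine might touch a protein directly, and losing that partner would be wrongly scored as RNA dependence. The new cysteine could also form disulfides, which a serine version would help reveal.

He should compare samples with and without RNase, and build a control lacking several central contacts, confirming that it folds. Experience with single edge mutants is sparse and inconsistent across labs, so he should measure each candidate by gel-shift titration before choosing.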